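In a rodent malaria parasite, the DNA-binding protein TetR can switch on a reporter unaided, for unknown reasons. Candidate activating domains fused to it can thus look active when they aren't. The drug that turns the system off cannot expose this, since it releases the entire fusion from DNA.

Virus-like delivery particles can likewise glow in an assay for tagged protein while carrying no tag, possibly by weakly activating the detection enzyme. Particle-free blanks miss this light. Both controls remove the holder along with the thing held.

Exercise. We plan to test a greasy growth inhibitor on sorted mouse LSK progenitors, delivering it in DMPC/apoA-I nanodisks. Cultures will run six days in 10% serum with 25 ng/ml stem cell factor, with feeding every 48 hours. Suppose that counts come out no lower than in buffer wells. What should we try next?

Solution. The comparison measures a whole package, so it combines the effects of contents and container. The disk stands where TetR and the particle stood. Those inflate the effect being sought, whereas here the container could conceal it.

Empty disks increase total and absolute LSK numbers under these conditions, by an unknown route and without detectably stabilizing β-catenin. Do not expect them to assist the inhibitor just because HDL restrains LDL-stimulated progenitors. A working compound might merely cancel their boost and be discarded.

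Before raising the dose, repeat with buffer, empty disks and loaded disks. Match lipid, apoA-I, residual detergent and feeding. Record viable cells and absolute LSK numbers, and divide loaded by empty within each experiment. A ratio consistently below one would show inhibition.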